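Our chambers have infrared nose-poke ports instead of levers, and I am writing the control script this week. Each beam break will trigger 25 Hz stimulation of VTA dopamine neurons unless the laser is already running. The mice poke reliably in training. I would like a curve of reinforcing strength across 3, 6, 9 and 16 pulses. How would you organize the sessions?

The usual script reactivates the port as soon as stimulation stops, which can flatten your curve. Weak and strong trains alike may keep a mouse poking at full speed.

Add a timer that withholds reward for 1 s after the final pulse. Weaker trains should be less able to sustain responding across it. Keep recording all pokes, flagging those during light and those during the timer.

With cues off, assign one pulse count per session. Step the timer through 0, 1, 3, 10 and back to 0 s every ten minutes, using that return to check for tiring. Analyze square-rooted pokes from each step's second half for a repeated-measures interaction between pulse count and timer.

Pilot first, because the starting value comes from levers and labs get conflicting results. A 3 s pause can discourage mice, though rats can keep working with 20 s. Adjust until your trains spread out.

Include a pilot paying one in 5–10 pokes at random. Work requirements can shut responding down, but this range can separate 20 from 50 Hz in rats. Whether it separates your train lengths needs testing.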